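A linker lying backwards in the binding groove of a 14-3-3 protein is the detail I keep from today's reading. A kinase supplied to phosphorylate an attached peptide probably modifies a linker serine as well, and in a blurry crystallographic map the impostor passes for the intended motif.

The wider point is that a reagent acts on whatever is susceptible, and a coarse readout hides the difference. Now for my own job.

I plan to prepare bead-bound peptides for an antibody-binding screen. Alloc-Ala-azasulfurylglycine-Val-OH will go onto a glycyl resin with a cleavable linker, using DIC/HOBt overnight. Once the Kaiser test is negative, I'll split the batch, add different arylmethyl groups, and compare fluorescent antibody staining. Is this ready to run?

I too am trusting a reagent to respect my intentions. DIC is my kinase, the sulfonyl hydrazide my overlooked site, and the Kaiser test my blurry map. The analogy can't tell me the product, but these fragments are known to split on activation, probably after the sulfonyl-bound hydrazide nitrogen loses its proton. Perhaps four chains in five could receive only Alloc-Ala. The test would pass, and I might blame weak staining on side chains that were mostly never there.

So it isn't ready. A crystallographer can design the serine out, but I need my nitrogen later, so I must cover it reversibly. I'll treat the tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4), for an hour on ice and 18 hours at room temperature. Then I'll purify, release the acid with TFA, couple and cap. Piperidine will uncover the nitrogen while sparing Alloc, and I'll confirm the full mass on a cleaved sample before splitting for alkylation.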